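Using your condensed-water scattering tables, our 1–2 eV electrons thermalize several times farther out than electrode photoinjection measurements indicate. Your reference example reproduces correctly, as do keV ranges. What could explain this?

The likeliest cause is the elastic data in the tables. Condensed-water cross sections at these energies generally come from amorphous ice films. Even when correctly treated as isotropic momentum-transfer values, they tend to randomize direction too slowly for the liquid, so electrons travel too far, especially below 20 eV. Your checks wouldn't reveal this, since the reference example uses the same data and keV ranges barely depend on the last few eV.

First make sure you are comparing the same quantity. Photoinjection gives a model-dependent depth normal to the electrode, whereas codes usually report radial displacement or path length. For an isotropic cloud, the mean radius is twice the mean absolute displacement along one axis. Score depth from a planar source, with returning electrons absorbed as in the experimental analysis. Check the energy zero too, because the vacuum level and the conduction band bottom can differ by up to about 1 eV.

Next, plot displacement against remaining energy. If much of it accumulates below about 0.2 eV, your result depends heavily on the stopping rule and extrapolated data, as the standard ice measurements only extend down to 1–2 eV. Compare cutoffs of 0.025, 0.1 and 0.2 eV, and check that no empirical thermalization jump is added after tracking ends.

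If the gap survives, switch to liquid-derived elastic mean free paths with their matching angular distributions, keeping the ice vibrational losses. Without angular data, use the liquid momentum-transfer cross section with isotropic deflection. Simply rescaling the ice values can fit one energy range while missing others. Below the tabulated range, let the elastic cross section keep rising while the vibrational ones peak near 1 eV and then fall, and test your sensitivity to both extrapolations.

Evidence on the ice versus liquid difference is mixed, so this may not hold everywhere. Check both sets of tables against photoinjection and against the 7–8 nm root-mean-square separation that spur decay requires for 8–14 eV electrons, because electrode estimates have their own uncertainties.

If a large gap remains, suspect missing physics, such as trapping before full thermalization. When you only need starting positions for chemistry, I would stop tracking at the electronic excitation threshold, around 7 eV, and sample displacements from a distribution fitted to liquid-water measurements.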